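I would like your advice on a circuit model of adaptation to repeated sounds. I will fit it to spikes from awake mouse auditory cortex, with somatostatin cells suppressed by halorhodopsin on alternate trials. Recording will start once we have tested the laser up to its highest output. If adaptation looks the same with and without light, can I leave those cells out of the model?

No, that result would be unresolved. Strong halorhodopsin silencing can erase sound responses here and leave prolonged bursting, so your laser test could alter both conditions. Support is limited to one lab's unquantified observation, and labs' results disagree, so check directly.

In unexposed mice, record before any illumination, then increase dim pulses only until spontaneous firing clearly climbs. Judge suppression by that climb rather than by brightness. Confirm that unlit firing, bursting and responses stay at baseline. If they do and adaptation is unaffected, raise power gradually, rechecking each time. Keep the cells in your model meanwhile.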